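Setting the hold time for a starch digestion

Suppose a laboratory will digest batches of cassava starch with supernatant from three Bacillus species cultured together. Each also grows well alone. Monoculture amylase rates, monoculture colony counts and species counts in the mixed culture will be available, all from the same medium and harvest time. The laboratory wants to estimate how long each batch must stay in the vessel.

The customary calculation divides each monoculture rate by its cell count, multiplies by that species' count in the mixture, and totals the results. Its flaw is that secreted amylase activity is not proportional to final count. For most such species, activity is flat or approaches a ceiling as density increases. A species that falls to a third of its usual count is thus assigned a third of its activity, although it can still supply nearly all of it. The error is several times that of simple addition, and it passes into the schedule.

Estimate the mixed supernatant's activity as V = V1 + V2 + V3, where each term is a monoculture's rate per millilitre under the digestion conditions. Leave the counts out, even when they change in coculture. While the reaction rate remains steady, digesting a starch mass S with a supernatant volume v takes approximately t = S/(Vv).

A mixture containing a strain that grows only with help would need its activity measured directly. These three species grow unaided, so the laboratory should set its initial hold time from the summed rates.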